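Rats often start eating again with food still in the gut. I've been reading how this spoils the satiety ratio, which divides the wait after a meal by the meal's size. It allows nothing for leftovers or baseline waiting, so small meals get credit for delay that they didn't cause.

A simulation method has similar trouble. When a free energy curve is fitted with noise locked at sampling error, any further mismatch has to be explained by the curve, which turns jagged. Each analysis treats an uncertain quantity as settled, and another quantity pays for it.

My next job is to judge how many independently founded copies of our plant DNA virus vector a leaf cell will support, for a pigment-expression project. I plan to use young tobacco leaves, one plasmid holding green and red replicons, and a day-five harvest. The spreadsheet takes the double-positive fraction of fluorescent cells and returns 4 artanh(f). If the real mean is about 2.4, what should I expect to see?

What have I treated as settled? A single input can't determine both the number of founders and their division between colours, so the spreadsheet must be choosing the division. It chooses 50:50. That corresponds to the empty gut or the locked noise, and only founder number is free to pay.

The analogies don't give the direction, but the Poisson arithmetic does. Even shares would produce 54% doubles. A 20% green share would produce about 36%, which the spreadsheet would read as 1.5 founders. I might discard a perfectly adequate vector.

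And imbalance is a real possibility, though I haven't tested my vector. With both replicons on one plasmid, delivery is matched, but green can account for just 13–32% of founders, for reasons unknown. I'll replace the single column with three: green-only (G), red-only (R) and both (B). For each leaf, the total is ln(1 + B/R) + ln(1 + B/G), and the green share is the first term divided by that total. I'll report both, bootstrapping whole plants.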